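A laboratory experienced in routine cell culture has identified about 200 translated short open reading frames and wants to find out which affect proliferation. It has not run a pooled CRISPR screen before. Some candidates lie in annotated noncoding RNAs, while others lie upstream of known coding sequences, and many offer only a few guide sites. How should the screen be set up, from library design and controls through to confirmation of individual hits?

I'd run a small pooled Cas9 knockout screen in one fast-growing, preferably near-diploid line where these ORFs are translated. Make a stable Cas9 population first and confirm at least 70 to 80% editing.

Design up to eight specific guides per ORF, favouring early cut sites, and keep candidates with only two or three but flag them as weakly tested. Add about 100 nontargeting guides, 100 intergenic cutters as your baseline, and 100 against essential genes. For upstream ORFs, also target the main coding sequence and nearby UTR; for noncoding RNAs, target transcribed sequence outside the ORF. Expect about 3,000 guides. Candidates without usable sites need Cas12a, base editing or individual testing.

Sequence the cloned library to check evenness, and pilot the viral titre and puromycin dose. Infect three independent replicates at an MOI around 0.3, keeping 1,000 cells per guide throughout. That means infecting about 12 million cells and never passaging fewer than three million. Collect after selection and after roughly 7 and 14 doublings. Amplify at least 20 micrograms of genomic DNA per sample across parallel PCRs, since coverage is easily lost here, and aim for 500 reads per guide.

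Analyse with MAGeCK, checking first that essential controls dropped out. Prioritise ORFs with at least two concordant guides and quiet flanking controls, and beware amplified regions, where cutting alone slows growth. A negative with few guides is inconclusive, as is one where every cut leaves a sizeable N-terminal peptide that might still work.

Retest the best 10 to 20 with individual guides in fluorescent competition assays, sequencing the edits. The decisive test is rescue by a guide-resistant ORF but not its start-codon mutant, ideally with a synonymously recoded version too. Measure host RNA levels and, for upstream ORFs, the downstream protein. If that protein changes and the peptide cannot rescue, the ORF is probably acting as a regulatory element.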